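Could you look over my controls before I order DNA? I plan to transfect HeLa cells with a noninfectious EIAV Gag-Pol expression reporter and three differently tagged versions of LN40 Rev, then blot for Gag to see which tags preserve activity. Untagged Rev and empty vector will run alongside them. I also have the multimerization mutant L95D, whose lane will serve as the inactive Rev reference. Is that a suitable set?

Yes, that set will work. L95D misleads when its failure in human cells is taken to show that export requires multimerization, because the protein also localizes poorly to the nucleus. Your lane only needs a Rev that does not support Gag-Pol expression, and L95D meets that need whichever defect is responsible.

Keep total DNA equal across wells, blot for Rev as well as Gag, and normalize to a loading control. Use unmodified L95D as your inactive reference, and choose the tag whose Gag signal comes closest to that of untagged Rev.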